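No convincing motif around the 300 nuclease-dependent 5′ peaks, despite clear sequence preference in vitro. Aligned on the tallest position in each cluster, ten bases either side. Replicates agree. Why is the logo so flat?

My best bet is that the tallest position often isn't the cut. Trimming after cleavage or ligation bias can move the summit, and variable offsets of just a base or two will flatten a logo while reproducing perfectly between replicates. Realign on the most upstream strongly nuclease-dependent position in each cluster, since 5′ trimming only moves ends downstream. If your organism has a 5′ exonuclease such as RNase J or Xrn1, the ends may be stall points well beyond your window.

If these are monophosphate libraries from B. subtilis lacking RNase J1, even the first peak may miss the cut. There, 5′ hydroxyl ends such as EndoA's can become ligatable by losing two bases, sometimes four or more depending on sequence. Other hydroxyl-leaving enzymes may show this too, and a library treated with T4 polynucleotide kinase and ATP should reveal the original ends.

The next most likely cause is that many peaks are indirect, because losing a nuclease changes transcript levels and other enzymes' substrates. Normalize each peak to its transcript's abundance, remove known transcription starts, and keep those that nearly vanish without the nuclease.

A coordinate error is less likely but takes minutes to exclude, so do that first. Make separate logos for the two strands. A motif on only one, or at different offsets, points to a reverse-complement or off-by-one mistake. Check that a known RNA end lands on the right base too.

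The quickest way to separate the other causes is to take the 50 sharpest, most dependent peaks and make a new logo. Also scan 50 bases either side of all 300 for your in vitro preference, using random positions in the same transcripts as background. Enrichment smeared upstream suggests trimming, while a crisp motif confined to the best peaks suggests dilution by indirect or poorly positioned sites. Plot dinucleotide frequencies by position as well, since a short preference can look unimpressive on a two-bit scale.

If it's still flat, structure or a partner protein may be choosing the sites in vivo, so compare predicted pairing around the peaks with your background set. The experimental fallback is to digest RNA from the mutant with purified enzyme and map the ends alongside a no-enzyme control, using kinase if it leaves hydroxyls. Sites shared with your in vivo list, allowing a few bases for trimming, are the best set for a logo.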